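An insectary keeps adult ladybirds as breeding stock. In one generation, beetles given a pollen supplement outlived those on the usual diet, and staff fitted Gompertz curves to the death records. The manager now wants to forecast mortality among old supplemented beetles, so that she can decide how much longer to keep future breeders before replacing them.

If deaths follow h(t) = a·exp(bt), dividing supplemented by control hazards gives log HR(t) = Δlog(a) + Δb·t.

Deaths cluster around some time T, chiefly fixing L = Δlog(a) + Δb·T. Therefore log HR(t) = L + Δb·(t − T), and late-life forecasts hinge on Δb.

Shifts in early deaths can change Δb between generations while L holds steady. One generation's intervals, however tight, omit that variation.

Before rescheduling, fit an independent generation separately and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), likewise comparing baselines. Build slower aging into forecasts only if the slope effect's direction and size recur.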